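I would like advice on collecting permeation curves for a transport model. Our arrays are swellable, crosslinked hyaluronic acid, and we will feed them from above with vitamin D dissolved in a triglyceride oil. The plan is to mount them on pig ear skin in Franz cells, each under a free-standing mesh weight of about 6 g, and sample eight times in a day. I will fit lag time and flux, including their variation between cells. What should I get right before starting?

Make sure each curve comes from needles that are in the skin. With PEG 400 above a hydrogel array, a light unfixed weight can give flat curves beside normal ones, with the failed arrays unswollen and shifted. Hyaluronic acid under oil may or may not share this problem, but your model would mistake any such curves for transport variability. Whether those needles work free early or never enter properly, you need the same check.

Run several cells with your weight and several with a fixed grid, keeping insertion constant. To mount the grid, seat the array, add a 0.5 mm spacer ring, cover it with a rigid openwork steel plate, clamp the plate beneath the donor chamber, and pour in the oil. That retains most arrays under PEG 400, though your material could need a different swelling gap.

Examine the needles whenever you take a cell apart. Report loose arrays separately and leave their flat curves out of the fit. If the mesh weights keep everything embedded, carry on with them. If not, collect your curves with the grid, provided it holds better.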